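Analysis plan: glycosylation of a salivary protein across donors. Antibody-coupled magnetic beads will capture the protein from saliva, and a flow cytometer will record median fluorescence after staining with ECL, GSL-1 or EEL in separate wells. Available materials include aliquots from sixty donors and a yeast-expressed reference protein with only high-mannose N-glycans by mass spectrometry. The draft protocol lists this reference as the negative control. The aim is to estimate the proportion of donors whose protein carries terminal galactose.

A quick estimate gated on the yeast reference could count galactosylated donors as negative. All three lectins can bind high-mannose yeast protein, and ECL and GSL-1 signals can exceed those of a truly galactosylated form. Mannose-rich donor samples could also be miscalled as positive. These risks concern the lectins, so they apply to beads as well as slides. The evidence is limited, the mechanism is unproven, and findings are mixed across laboratories. The analyst will therefore check the reference against buffer-only beads for each lectin.

1. The principal negative controls will be made from the salivary protein. We will use β1-4-galactosidase for ECL, and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F will serve for EEL only if its ligands are N-linked. We will include mock digests and verify removal independently.
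2. The capture antibody will recognize an unmodified peptide epitope, and its glycans will be oxidized and blocked. If the epitope tolerates it, samples will be boiled in 0.5% SDS for ten minutes to release associated glycoproteins, then diluted into nonionic detergent.
3. An antibody probe will confirm equal capture, including after digestion. A dilution series will identify inputs where fluorescence still rises, because rankings can shift with concentration.
4. Each cutoff will equal the mean plus three standard deviations of replicate digested wells. Any control well above buffer-only beads will be investigated first. Positives must exceed the cutoff and lose signal on digestion.
5. Every sample will be probed with microvirin for high-mannose glycans. Where it binds, the three lectin signals will be treated as ambiguous. Loss after Endo H will implicate high-mannose or hybrid glycans.
6. Galactose will be assigned only with support from galactosidase sensitivity or mass spectrometry, since neither PNGase F nor sugar competition identifies the ligand.

We will report the confirmed proportion for each lectin and list unresolved donors separately.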